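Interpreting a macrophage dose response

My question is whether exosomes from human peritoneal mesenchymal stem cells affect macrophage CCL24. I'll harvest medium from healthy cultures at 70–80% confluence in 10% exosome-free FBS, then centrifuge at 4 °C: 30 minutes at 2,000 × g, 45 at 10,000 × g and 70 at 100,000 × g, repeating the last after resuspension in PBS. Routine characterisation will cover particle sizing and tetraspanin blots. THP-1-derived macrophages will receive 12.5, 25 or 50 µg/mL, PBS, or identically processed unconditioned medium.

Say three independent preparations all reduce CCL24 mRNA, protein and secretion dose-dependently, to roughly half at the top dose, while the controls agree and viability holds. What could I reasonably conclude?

You could reasonably conclude that the exosome-enriched fraction from these stem cells lowers CCL24 expression and release in THP-1-derived macrophages, in a dose-dependent way, by about half at 50 µg/mL.

The controls deal with the most plausible alternative. Even exosome-depleted serum leaves some protein and particles that pellet at 100,000 × g, but your processed unconditioned medium carries that material too. Since it behaves like PBS, the activity depends on something the stem cells contributed. Preserved viability means that cell death does not explain the lower output, and a graded response across three independent preparations makes a chance result or one unusual batch unlikely.

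The three readouts also support each other. If only CCL24 in the medium had fallen, it might have been retained in the cells or bound by the added material. A parallel fall in mRNA and cellular protein points to reduced production, through either less transcription or faster transcript decay.

Differential centrifugation with a wash, backed by the expected sizes and tetraspanins, supports describing the material as exosome-enriched small extracellular vesicles. You could write: “Small extracellular vesicle preparations from human peritoneal mesenchymal stem cells dose-dependently suppressed CCL24 expression and secretion in THP-1-derived macrophages without reducing viability.” Identifying the component responsible would be the natural next study.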